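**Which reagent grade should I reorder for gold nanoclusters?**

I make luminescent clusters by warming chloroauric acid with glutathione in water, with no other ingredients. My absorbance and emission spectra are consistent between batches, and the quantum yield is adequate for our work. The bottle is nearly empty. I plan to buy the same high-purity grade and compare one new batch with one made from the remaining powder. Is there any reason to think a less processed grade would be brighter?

No, your plan is sound. Extra processing can cost brightness when the template is serum albumin. That protein carries bound fatty acids, which modestly raise the quantum yield of its gold clusters. People using BSA therefore do well to buy a high-purity grade that has not been defatted, or to add six palmitic acid molecules per defatted protein.

Your ligand is glutathione, a small peptide with no fatty acid binding pockets. Purification has stripped no helpful lipid from it, so there is nothing to replace.

Order the pure grade and run the old and new powders side by side, with identical concentrations, heating and storage times. Dilute both products to an absorbance below about 0.1 at your usual excitation wavelength, and record their emission with the same settings. Subtract the blank, then divide each integrated emission by its absorbance. Since both samples are in water, the ratio of those values is the ratio of their quantum yields. If they agree within your normal batch scatter, carry on with the new bottle.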